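## Fragments do not prove autolysis

Muscle calpain-3 autolyzes rapidly, so it is tempting to read a splice variant's smaller Western blot bands as self-cleavage and expect its active-site mutant to stay intact. That inference is unsafe. In melanoma cells, the overexpressed calpain-3 variant hMp84 and its active-site mutant give comparable amounts of full-length protein and similar fragment patterns, although the mutant largely lacks the wild type's toxicity.

## Run the matched mutant

Replace the catalytic cysteine with serine in the same isoform (C42S in hMp84) and verify it by sequencing. This substitution abolishes protease activity while leaving cleavage sites available to other enzymes. Transfect empty vector, wild type and mutant into the same cell line in parallel.

At 24 hours, collect attached and floating cells separately and keep both, because the wild type makes cells detach. Run the samples on one gel, check loading, and compare the full-length band and fragments, about 84 and 60 kDa for hMp84.

Fragments that persist in the mutant do not require the construct's own active site, whatever their source. Fragments found only in the wild type depend on its activity, either directly or through the cell death it causes.

## Where the fragments come from

Other proteases probably produce most hMp84 fragments, but none has been identified. Cleavage could also happen during non-denaturing extraction. Whether splicing or cell type explains the difference from muscle calpain-3 is unknown.

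If you need to know whether cleavage precedes lysis, split the cells between your usual lysis buffer and hot SDS buffer, then blot them together. Treat fragments that vanish with hot SDS as extraction artifacts.

## Where this applies

The similarity is qualitative and holds for hMp84 transiently overexpressed in A375 and HT-144 cells at 24 hours. Mutant fragments are fainter in HT-144, leaving room for some autolysis. Rapid autolysis of muscle calpain-3 still stands. For other variants, other cell types, endogenous expression or later times, treat the origin of fragments as open.

By default, blot the active-site mutant of the same isoform in the same cells, and do not count fragments it shares with the wild type as evidence of autolysis or activation.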